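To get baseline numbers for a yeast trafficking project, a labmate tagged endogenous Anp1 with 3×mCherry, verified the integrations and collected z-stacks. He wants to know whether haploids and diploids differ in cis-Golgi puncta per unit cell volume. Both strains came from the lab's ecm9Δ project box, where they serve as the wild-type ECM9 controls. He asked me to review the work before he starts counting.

Both strains carry intact ECM9 and are wild type for glycosylation and Golgi recycling. Anp1 becomes a doubtful marker when those processes are impaired, as in the deletion strain, where the tag may not be tolerated and the enzyme is depleted from the Golgi. Neither concern applies to these controls, so his marker is appropriate. He should go ahead, with both ANP1 copies tagged in the diploid and matched imaging settings, then count puncta, normalize to cell volume and compare independent cultures.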